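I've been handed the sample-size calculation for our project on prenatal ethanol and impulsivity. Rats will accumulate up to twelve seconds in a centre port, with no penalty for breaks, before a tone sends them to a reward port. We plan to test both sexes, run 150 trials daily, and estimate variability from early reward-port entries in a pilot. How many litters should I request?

Before calculating, I notice that an event has two hurdles to clear: it must begin, and it must be carried through. Whatever clears only the first gets scored as nothing. Fungal spores pose the same problem when survival is judged by growth during exposure to an inhibitor, because living but arrested spores look like dead ones.

My arrested spore is the rat that pulls out early, checks itself and goes back. If exposure mostly increases that behaviour, entries will understate the effect. I could breed more litters than necessary and still report no impairment.

So these aborted starts must be a main outcome beside completed entries. They're several times more frequent and can expose differences that entries miss, particularly during long waits. I'll extract both from the pilot timestamps, filtering flicker and long absences blind to group, and express them per trial, excluding correction trials. I'll fix the short/long split at four seconds now. The number of litters can then come from the between-litter variability of both measures, with enough power for the long-hold comparison.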